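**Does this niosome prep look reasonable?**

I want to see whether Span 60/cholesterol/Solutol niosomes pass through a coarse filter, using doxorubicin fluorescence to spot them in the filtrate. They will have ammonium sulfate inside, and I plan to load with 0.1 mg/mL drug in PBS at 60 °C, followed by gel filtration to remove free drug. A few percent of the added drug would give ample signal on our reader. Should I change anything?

No, that will do the job. Those conditions cause trouble when people need to get as much doxorubicin as possible into this kind of niosome. They get about a fifth entrapped, where an hour at room temperature in pH 9 Tris would give a measured figure above half. You only need a trace as a label, and a fifth is several times your requirement. Since you are also removing the free drug, the unloaded portion won't be mistaken for vesicles.

Exchange the niosomes into PBS, add your drug, and give them an hour at 60 °C under foil. Let them cool, then run the clean-up column and keep only the early vesicle peak. Make that cut conservatively, because free doxorubicin could pass through your filter even if the vesicles don't. Use the labelled material promptly, and read the feed and filtrate with excitation around 480 nm and emission around 590 nm, using unlabelled vesicles treated the same way as blanks.

Stick with PBS at 60 °C and carry on with the filter test.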